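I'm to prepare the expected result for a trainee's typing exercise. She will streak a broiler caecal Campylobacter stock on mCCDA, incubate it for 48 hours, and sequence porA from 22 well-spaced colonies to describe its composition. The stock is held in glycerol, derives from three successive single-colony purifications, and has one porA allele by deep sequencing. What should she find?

She'll be describing a whole culture from the part that's easy to collect, which goes wrong when components differ in how well they're recovered. I think of hexane cleanup of lipid extracts, where ceramides partly leave in the discarded layer and phospholipids remain. With caecal contents I would distrust even dozens of matching picks, because they can miss a co-dominant type on the same plate. That material needs deep sequencing of the sample and a whole-plate sweep.

But favouring one type requires at least two to choose between, and this stock is a purified clone with one allele. Whatever she leaves on the agar has the same porA type as whatever she lifts.

Ordinary picking will do. I'll write down 22 sequences matching the stock's allele as the expected result, and leave the exercise as it is.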